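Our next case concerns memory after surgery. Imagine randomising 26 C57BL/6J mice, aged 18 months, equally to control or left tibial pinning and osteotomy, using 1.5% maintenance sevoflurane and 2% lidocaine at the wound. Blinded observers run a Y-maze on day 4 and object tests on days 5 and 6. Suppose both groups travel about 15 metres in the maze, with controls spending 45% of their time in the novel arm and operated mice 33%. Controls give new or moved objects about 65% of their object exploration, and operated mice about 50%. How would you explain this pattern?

These tasks were developed in healthy, mostly young rodents, and they assume that an animal can move freely, perceive the cues and take an interest in novelty. I need to ask whether an old mouse with a recently broken leg still qualifies.

Movement is my first concern, since a sore leg could keep a mouse from reaching the novel arm or inspecting objects. To erase a preference, though, it would have to restrict exploration substantially, and both groups cover about 15 metres on day 4. The object tests come later in recovery and are scored as shares of exploration, so modest slowing should affect both objects alike. I would look at total object exploration, especially during training, but immobility is a poor explanation here.

Next I wonder about age and the senses. C57BL/6J mice lose hearing as they age, but these tasks rely mainly on vision, whiskers and smell, and this pigmented strain generally retains useful sight. More directly, the equally old controls prefer the novel arm and the new or moved objects, so the tasks work in these animals.

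Could lingering drugs or malaise blunt interest in novelty? Sevoflurane and lidocaine should have cleared long before day 4. Pain and inflammation can persist and may affect attention, but sickness severe enough to abolish every preference would probably reduce spontaneous walking too.

I would therefore read this as postoperative impairment of spatial and recognition memory. Operated mice perform at chance, which is about 33% for three arms and 50% for two objects, while controls distinguish new from familiar. The maze and moved-object results suggest hippocampal dysfunction, and the new-object result suggests that recognition circuits are also affected. Injury-driven neuroinflammation is a plausible mechanism, although this comparison measures the combined effect of surgery and anaesthesia and does not establish how it arises.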